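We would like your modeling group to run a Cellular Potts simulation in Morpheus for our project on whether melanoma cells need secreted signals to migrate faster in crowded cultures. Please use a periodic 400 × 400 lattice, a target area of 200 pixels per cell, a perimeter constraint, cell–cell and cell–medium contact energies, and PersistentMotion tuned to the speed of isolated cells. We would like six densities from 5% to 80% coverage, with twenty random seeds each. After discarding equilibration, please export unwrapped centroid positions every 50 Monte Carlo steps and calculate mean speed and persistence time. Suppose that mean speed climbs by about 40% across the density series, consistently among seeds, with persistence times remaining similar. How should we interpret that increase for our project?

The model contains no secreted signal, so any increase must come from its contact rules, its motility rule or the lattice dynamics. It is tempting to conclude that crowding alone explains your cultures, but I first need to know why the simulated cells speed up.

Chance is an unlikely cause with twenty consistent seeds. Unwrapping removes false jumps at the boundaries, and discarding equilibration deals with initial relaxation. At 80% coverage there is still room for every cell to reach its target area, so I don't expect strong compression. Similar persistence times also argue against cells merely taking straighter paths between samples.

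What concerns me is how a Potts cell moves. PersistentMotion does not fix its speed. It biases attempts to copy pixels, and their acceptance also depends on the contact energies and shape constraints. Does any of those terms keep a cell in one piece? The area term counts pixels wherever they lie, and the perimeter term only charges a finite price for extra boundary. An isolated cell may rarely pay that price. One driven against its neighbors, however, could break apart and pass between or through them, so that its centroid advances where a real cell would stall. Such an error would grow with density and appear in all twenty seeds, and exported positions would not reveal it.

I would therefore draw nothing about secreted signals from the increase yet. First we should watch dense runs with each cell colored separately and count how many are fragmented. Then we should repeat all six densities with connectivity enforced and the other settings unchanged, checking that isolated cells still migrate realistically. If removing fragmentation flattens or reverses the trend, the increase was an artifact. Only a rise that persists in whole cells would be worth pursuing as a mechanism for your melanoma cultures.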